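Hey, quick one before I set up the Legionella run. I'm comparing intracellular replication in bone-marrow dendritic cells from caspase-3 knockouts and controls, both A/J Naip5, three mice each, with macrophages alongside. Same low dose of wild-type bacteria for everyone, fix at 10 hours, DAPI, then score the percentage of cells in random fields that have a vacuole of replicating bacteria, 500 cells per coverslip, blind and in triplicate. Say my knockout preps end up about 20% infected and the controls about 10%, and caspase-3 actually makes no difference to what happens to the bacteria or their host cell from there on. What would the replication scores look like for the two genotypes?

I start with what goes into the fraction. The numerator is cells with a replicative vacuole, and the denominator is every cell in the field, infected or not. So the score is roughly the fraction initially infected multiplied by the chance that an infected cell is still there with a replicative vacuole at 10 hours.

If caspase-3 changes nothing after uptake, that second factor is the same for both genotypes, and the starting difference passes straight through. Suppose, purely for illustration, that a fifth of infections succeed. I get about 4% for knockouts and 2% for controls, or 20 versus 10 cells out of 500. Giving everyone the same dose doesn't fix that, because the uptake already differs.

I wonder whether cell death could erase the gap, since dendritic cells often die quickly after Legionella infection. It could make both scores low, but under your assumption the same proportion of infected cells dies in each prep. Losing them shrinks the knockout denominator slightly more, which would nudge the ratio a little above two. Very low counts would make the difference noisy without removing the bias. The macrophages can't correct it either, because their uptake needn't match that of the dendritic cells.

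So I'd expect the knockouts to score about twice as high as the controls, looking like better replication even though each infection fares identically. I'd add parallel coverslips fixed about one to two hours after infection, washed and stained with an anti-Legionella antibody to distinguish inside from outside bacteria, and divide each prep's 10-hour score by its own starting infected fraction. In my example, 4/20 and 2/10 both give 20%. I'd also record cells per field and bacteria per vacuole, and I wouldn't rely solely on cells still infected at 10 hours as the denominator, since that misses those that died and detached.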